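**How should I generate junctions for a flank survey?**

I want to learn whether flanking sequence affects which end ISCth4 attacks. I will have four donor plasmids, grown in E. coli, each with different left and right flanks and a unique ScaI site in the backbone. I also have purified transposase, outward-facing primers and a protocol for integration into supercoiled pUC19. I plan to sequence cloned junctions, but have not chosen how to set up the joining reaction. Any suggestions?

**Best answer**

The tempting shortcut is to adapt the protocol you already own, although it was built for another step of transposition. Conditions tuned for one step tell you little about the next, because the same protein may need its DNA in a different state for each.

Your plasmids will come out of the cells mostly supercoiled, just like the target in that protocol, so using them directly will seem natural. You would probably recover no junctions to sequence, and might conclude that your new flanks block the reaction.

For ISCth4, supercoiling favours integration, while detectable Figure-eight formation calls for a linearized donor. Hindered DNA bending may be responsible, but that has not been tested, and the preference is known from only one construct.

So digest all four donors with ScaI and purify them before they see transposase, keeping the ends and flanks intact. Start with submicromolar protein and set the incubation by a time course. Run equal supercoiled donor alongside for comparison, cutting it only after the reaction is stopped, and include no-protein controls. Clone the PCR bands from the precut reactions and screen a few dozen colonies per donor to begin with, expecting only about a third to hold junctions. Match each 6–8 base pair spacer to the flanks, since the end whose flank supplied it is the one attacked.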